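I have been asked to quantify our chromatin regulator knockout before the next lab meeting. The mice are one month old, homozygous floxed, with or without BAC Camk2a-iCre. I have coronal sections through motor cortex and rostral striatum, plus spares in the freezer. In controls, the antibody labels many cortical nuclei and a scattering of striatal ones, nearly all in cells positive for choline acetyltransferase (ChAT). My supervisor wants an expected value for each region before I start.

Knockout counts reflect every cell that has ever had active Cre, because recombination cannot be undone. I expect loss in cortical projection neurons, but this line also recombines in some 80% of striatal cholinergic interneurons. They make up under 2% of striatal neurons, so they are easily overlooked when a driver is described.

My striatal estimate is knockout/control = 1 − f × r. Here f, the proportion of positive cells that are cholinergic, is near 1, and r, the proportion of cholinergic cells recombined, is near 0.8. About a fifth should remain once the protein clears. I will tell my supervisor to expect an 80–90% drop if the locus deletes well.

That value of r has a narrow evidence base, so I will request a reporter cross and score labeled ChAT cells. Meanwhile, I will count positive nuclei per square millimeter at matched levels in both genotypes, and tally ChAT cells independently. Steady ChAT density would mean that the neurons survived without the protein. We then could not call any phenotype purely cortical.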